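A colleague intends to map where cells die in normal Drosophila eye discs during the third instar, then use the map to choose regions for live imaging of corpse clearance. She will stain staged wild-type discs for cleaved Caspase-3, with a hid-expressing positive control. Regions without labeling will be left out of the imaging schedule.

She should check cleaved Dcp-1 before excluding any region. Caspase-3 can label hid-induced death strongly while missing natural death, so her map could steer the imaging away from the cells she wants.

The strip just anterior to the furrow matters most. Dcp-1 can mark a band there when Caspase-3 looks nearly empty. That difference has been seen but not measured, and normal discs are almost Dcp-1-negative in some labs, so her own discs must decide.

At each age, she should stain separate siblings for Dcp-1 at 1:200 and Caspase-3 at 1:500. Using maximum projections with uniform settings and threshold, she should measure the positive fraction ahead of the furrow, checking that it matches the visible signal and rises when death is induced there. Driving reaper/hid/grim RNAi with optix-GAL4 should then remove nearly all of any band that depends on those genes, relative to driver-only discs.

If a band is confirmed, she should build the map with Dcp-1 and image there. If both stains are blank, she should try TUNEL before crossing that region off.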